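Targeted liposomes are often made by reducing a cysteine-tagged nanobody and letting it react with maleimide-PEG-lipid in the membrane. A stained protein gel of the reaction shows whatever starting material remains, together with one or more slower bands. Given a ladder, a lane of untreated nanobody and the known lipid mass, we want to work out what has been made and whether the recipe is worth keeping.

Adding up all the shifted bands and reporting a yield would count multiply anchored protein as correct product. To see why, follow a molecule through the reaction.

Reduction determines how many thiols it has. Freeing the tag gives one. Opening the internal disulfide gives three, and burial does not reliably prevent this during 15 minutes in 200-fold TCEP at room temperature. Maleimide density then influences how many react, and at 8 mol% a tethered protein has plenty of partners nearby.

Every captured lipid travels with the protein through the gel, so:

attachments ≈ (conjugate mass − free nanobody mass) / PEG-lipid mass.

A 16 kDa nanobody and a 3 kDa lipid thus give bands near 19, 22 and 25 kDa for one, two and three attachments. A protein dimer would lie near 32. Since extra anchors require both extra thiols and available maleimides, the procedure restricts both.

1. Limit 200-fold TCEP to 5 minutes at room temperature or 15 minutes on ice, ending with immediate spin desalting.
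2. Formulate with 4 mol% maleimide-PEG-lipid and an equal amount of methoxy-PEG-lipid. At only 1–2% maleimide, much of the protein may stay free.
3. Supply 12–500 maleimides per nanobody, accepting lower efficiency toward the low end. React at pH 7.4 for 2 hours at room temperature, then at 4 °C overnight. Stop with cysteine in 100-fold excess over maleimide.
4. At the intended loading, vary reduction and maleimide fraction while holding total PEG constant, and include one harsh reduction. Run samples beside free nanobody before dialysis.
5. From free intensity F, total conjugate C and single-attachment intensity S, calculate C / (C + F) and S / C. Select for both. Heavy product that yields to lighter product under milder reduction implicates over-reduction, while rising F suggests too little reduction or maleimide.
6. Verify binding with receptor-positive cells, receptor-negative cells and free nanobody competition.

This model is inferred from gels of one nanobody, with neither the attachment sites nor any binding loss established. Repeat the comparison for each protein, and obtain a mass spectrum when the count matters.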